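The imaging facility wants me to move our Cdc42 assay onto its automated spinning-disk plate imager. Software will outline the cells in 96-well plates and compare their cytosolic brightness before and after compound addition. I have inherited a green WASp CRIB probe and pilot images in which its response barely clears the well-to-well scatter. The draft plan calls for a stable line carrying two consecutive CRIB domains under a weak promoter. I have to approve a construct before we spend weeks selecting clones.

The software scores a change, so everything depends on where the probe starts. Two WASp CRIBs joined directly can already be on the plasma membrane in untreated cells, and the weak promoter will not protect us. I could end up calling wells active at baseline, or missing responses because there is less probe left to move. Doubling may strengthen weak phosphoinositide binding, although that explanation is untested. The localization itself is a qualitative finding for one construct, so I want a transient transfection plate before committing.

First, I will make two candidates to run against the inherited probe. One puts the fluorescent protein between the CRIBs, and the other lets dimericTomato pair up single CRIBs. Both gain avidity with less prelocalization.

Second, I will examine untreated wells myself, next to wells expressing only fluorescent protein. A strong rim disqualifies a candidate. This is the decision that matters most, since neither design removes the risk entirely.

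Third, I will dispense rapamycin to pull the ITSN1 catalytic region onto the membrane and revisit each field over about five minutes. I will gate on low expression so that unbound probe does not swamp the movement.

Fourth, the pipeline will subtract background and return 100 × (1 − after/before) for the cytosol. I should plan for around 15% from the original, 20% from the sandwich and 30% from the dimer. A threshold demanding an empty cytosol would miss real responses.

Fifth, I will require the membrane-to-cytosol ratio to climb, with a membrane marker channel to catch cells changing shape.

Sixth, separate wells will get Rac and Rho activators. I will also test binding to constitutively active GTPases held in the nucleus, using mitochondrial anchors for any probe excluded from it.

I expect to approve the dimer. It can bind overexpressed active Rac1, so an N-WASP CRIB sandwich is my choice if the screen must exclude Rac. I will not claim that either separates Cdc42 from its nearest relatives, and I will recheck baseline and response in the final line.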